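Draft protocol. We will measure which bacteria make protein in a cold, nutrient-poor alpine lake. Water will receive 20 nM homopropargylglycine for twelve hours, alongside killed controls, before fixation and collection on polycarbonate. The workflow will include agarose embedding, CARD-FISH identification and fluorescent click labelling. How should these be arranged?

Comments. A dissolved reporter could meet a gel that is included only for mechanical support. Such materials offer countless weak binding sites, and whatever stays on them gets measured. Beads carrying lead-capturing DNA, for instance, can hold lead whatever the sequence, exaggerating specific recognition.

Our support is agarose and our reporter is the dye. A glowing gel would conceal weakly labelled bacteria, making the lake seem less active. In marine samples, embedding before clicking about doubles background, possibly this way. Lake samples need checking, so include a wedge embedded first for comparison. The azide and slide choices below rest on separate marine experience.

1. Click unembedded wedges with 5–10 µM Alexa Fluor 488 picolyl azide for 30 minutes in darkness. Standard azide finds about half as many cells.
2. Wash three times in ultrapure water and dry.
3. Embed in 0.1% agarose and hybridise, checking in a pilot that cells and signal survive.
4. Transfer cells to slides coated with 3% gelatine, aiming for a third of the membrane's background.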